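**Signals borrowed from a neighbour**

When a method cannot resolve two things that lie together, proximity is mistaken for membership.

Consider delivering a reporter gene to the top of a cultured epithelial sheet. The few cells that respond may be loose ones resting on its surface. Flow cytometry and flattened images include them in the sheet, overstating delivery, whereas side views reveal where they sit.

Purification can mislead in the same way. Centrifuging medium from flavivirus-infected cells collects virus along with the vesicles that the cells release. Unless the viral RNA is selectively removed, it is read as part of what the vesicles carry. In both cases the signal is real, but its owner is misidentified.

**Worked case**

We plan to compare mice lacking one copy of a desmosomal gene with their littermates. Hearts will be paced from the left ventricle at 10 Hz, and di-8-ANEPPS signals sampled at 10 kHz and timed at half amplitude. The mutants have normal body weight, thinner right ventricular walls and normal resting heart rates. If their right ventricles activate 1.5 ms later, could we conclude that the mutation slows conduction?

Each optical trace is assigned to the surface wall, although light also returns from deeper tissue. The free wall is equivalent to the sheet or the vesicles, and the septum is probably the counterpart of the loose cells or virus.

Under left ventricular pacing, mouse right ventricular upstrokes often show a second, slower phase. It increases total amplitude and makes half-amplitude times about 2 ms late. Littermate controls need not cancel this error, because a thinner wall might admit more septal light. The 1.5 ms difference could therefore appear with no change in conduction.

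Since the septum cannot be removed from an intact heart, begin with the waveforms. Classify minimally filtered upstrokes, and map the two-phase ones in each genotype. Retime all sites at the peak Savitzky–Golay derivative, verifying that it lies on the initial fast phase, and repeat the comparison. This roughly halves the error, so a residue near 1 ms remains inconclusive. To establish a real delay, time the steepest downstroke of unipolar electrograms over both ventricles in both genotypes.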